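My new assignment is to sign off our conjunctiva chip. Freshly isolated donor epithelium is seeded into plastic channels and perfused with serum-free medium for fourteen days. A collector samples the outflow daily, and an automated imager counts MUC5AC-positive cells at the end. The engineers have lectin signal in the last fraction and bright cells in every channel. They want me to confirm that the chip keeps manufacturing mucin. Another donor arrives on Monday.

Outflow signal appears whenever cells release mucin, and bright cells appear whenever some remains inside. Our cells were seeded already full, so I could see both long after synthesis stopped. Perfusion does not remove that possibility.

On Monday I must freeze RNA and protein before seeding, then sacrifice parallel chips on days 7 and 14. MUC5AC message matters most. I will normalize its Cq to several stable genes and, if efficiencies are near 100%, calculate the fraction left as 2^−(chip ΔCq − fresh ΔCq). I will believe a blank only when the references and fresh target amplify.

Next I will blot reduced lysates for the MUC5AC smear from about 500 kDa upward, per microgram loaded, disregarding smaller bands. I will also assay lysates and equally timed outflow with UEA-1, dividing each by cell protein.

I will sign only if message and smear remain clearly measurable and all four readouts hold between harvests. Without message, bright channels fail. There are no established limits, so replicate chips and pilot donors must supply mine.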